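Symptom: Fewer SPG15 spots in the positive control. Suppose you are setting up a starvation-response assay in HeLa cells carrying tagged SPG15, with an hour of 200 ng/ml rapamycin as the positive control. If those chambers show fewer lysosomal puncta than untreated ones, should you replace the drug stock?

That decrease is the expected response. In HeLa cells, rapamycin or Torin1 drives SPG15 off lysosomes, whereas starvation recruits it, although all three lower mTORC1 activity.

Run fed, rapamycin-treated and starved chambers together for 1 h at 37°C. To starve, wash three times and leave the cells in PBS containing calcium and magnesium. Co-stain for SPG15 and mTOR, which leaves lysosomes on starvation but stays with the drug, and count puncta at one threshold. Keep the stock, score rapamycin separately, and make the starved chamber your positive control.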